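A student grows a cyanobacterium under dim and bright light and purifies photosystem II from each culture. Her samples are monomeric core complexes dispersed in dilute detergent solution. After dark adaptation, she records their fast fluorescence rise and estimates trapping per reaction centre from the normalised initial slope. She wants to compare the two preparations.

**When can this slope give a misleading comparison?**

It misleads when closed centres pass excitation to open neighbours more in one group than in the other, as can happen in membranes formed under different light. Each trace's flux then needs multiplying by 1 + C, where C measures early curvature.

**Can that happen in these samples?**

It cannot, because each dispersed monomer holds one centre and has no neighbour close enough to receive excitation.

**How should she proceed?**

She should compare the ordinary trapping estimates across replicate preparations, since the assumption of independent units holds.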